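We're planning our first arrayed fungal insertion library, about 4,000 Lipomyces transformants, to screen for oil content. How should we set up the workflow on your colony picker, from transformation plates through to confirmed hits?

I'd build a purified, frozen 96-well library, screen it with Nile red, and confirm hits by direct lipid measurement. Allow about 46 plates with eight control wells each, and pilot two first.

- Plate for roughly 100 to 200 colonies per 90 mm dish. Pick them young, because Lipomyces turns mucoid and strings between pins, and adjust picking depth and washing using blank wells to check carryover.
- Purify once on selection, including cefotaxime if you used Agrobacterium. Pick into 150 µL of selective YPD in barcoded plates, leaving scattered wells for blanks and drug-free parent controls.
- Grow for three to four days at 25 to 28 °C, then freeze two copies in 15 to 20% glycerol at −80 °C.
- Replicate into drug-free, nitrogen-limited medium with a C:N ratio near 100. Shake for four to six days with breathable seals and humidity.
- Dilute samples, read OD600, and stain with about 5 µg/mL Nile red for a fixed time. BODIPY 493/503 is a good alternative if the signal fades.
- Rank fluorescence per OD within each plate, flag poor growers separately, and retest the extreme 2 to 3% in triplicate.

Restreak the survivors. If any grow poorly, spot washed cells on minimal agar and YPD beside the parent to check for auxotrophs, which may survive even minimal selection plates by feeding off neighbouring cells. Measure lipid per dry weight in flasks, gravimetrically or by GC of fatty acid methyl esters. Then map insertions and confirm by complementation or fresh deletion. Very oily cells can float, so avoid washes that might discard your best hits.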